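Anyone seeing the stress signal Xbp1 splicing in untreated MC3T3-E1 bone precursor cells might conclude that the line is chronically stressed. If they were plated that morning, replating is enough to explain it. The signal follows cell spreading, possibly through membrane tension, persists after attachment, and subsides within a day. Avoiding trypsin doesn't prevent it.

More generally, cells can look ready while still reacting to a physical disturbance, and removing a chemical suspect leaves that disturbance in place.

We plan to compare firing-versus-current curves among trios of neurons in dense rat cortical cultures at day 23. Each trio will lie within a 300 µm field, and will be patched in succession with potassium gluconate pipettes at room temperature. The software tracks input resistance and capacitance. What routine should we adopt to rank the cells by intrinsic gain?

Every new pipette applies force just before we assess resting behaviour. A stable seal, like visible attachment, says only that the manipulation is finished. Unlike replating, though, this disturbance reaches cells that were never touched. Approach and sealing trigger a calcium wave that can travel 700 µm, leaving responding neighbours more excitable for minutes. Our ranking could simply put the responders on top. Switching to bath solution would help no more than omitting trypsin does, and input resistance and capacitance stay unchanged, so use this routine.

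1. Lower each pipette with the least pressure that keeps it clean.
2. Watch cells already patched for a slow depolarisation, which marks a likely responder even without spikes.
3. Time 10 minutes from the final seal, starting over after any new attempt. Use no data from this interval, including cell-attached spikes.
4. Log spontaneous activity and then run the current steps, at the same delay for every trio.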